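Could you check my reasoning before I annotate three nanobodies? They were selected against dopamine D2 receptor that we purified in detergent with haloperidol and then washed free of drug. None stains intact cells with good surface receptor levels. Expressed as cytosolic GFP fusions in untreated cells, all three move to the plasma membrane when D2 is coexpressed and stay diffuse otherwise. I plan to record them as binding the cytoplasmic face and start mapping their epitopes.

This pattern arises because detergent exposes both receptor faces during selection, whereas intact cells display only the outer one. A negative stain alone would be ambiguous, since some extracellular binders need a drug in the pocket, often the one from purification. Your GFP fusions, though, find the receptor from the cytosol without any drug, which shows which side they bind. Annotate them as planned, with no haloperidol rescreen. Then mutate the intracellular loops and tail, check that each mutant reaches the surface, and look for loss of membrane recruitment.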